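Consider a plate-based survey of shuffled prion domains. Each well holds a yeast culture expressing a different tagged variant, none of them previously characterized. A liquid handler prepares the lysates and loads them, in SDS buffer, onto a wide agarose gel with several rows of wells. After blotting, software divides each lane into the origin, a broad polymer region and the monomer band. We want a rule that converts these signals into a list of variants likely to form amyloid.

Start with what produces signal in the polymer region. An assembly must both survive the sample treatment and be able to enter the gel.

Soluble protein and liquid condensates run as monomer in SDS at either temperature, so they give no smear.

Conventional amyloid meets both conditions at room temperature but dissolves on boiling. It smears only when unheated.

A tougher amyloid can partly survive boiling, so it smears under both treatments.

Finally, a tough amyloid may be unable to enter until heated, perhaps because heat fragments oversized assemblies. It smears only when boiled.

Let U mean an unheated smear and B a boiled smear. The customary rule, "U and not B," captures just one of these three amyloid classes. The rule that captures all three while still rejecting soluble protein is:

**Amyloid candidate = U or B, including both.**

The workflow follows from needing both observations.

1. Clear lysates at only 1,600 g for 10 minutes to preserve large assemblies.
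2. Bring them to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol, and divide them between two sealed, heat-safe plates.
3. Hold one plate at room temperature and the other in boiling water for about 7 minutes.
4. Load matching samples adjacently on 1.8% agarose with 0.1% SDS, and blot with the origins included.
5. Require a soluble control to give monomer and a heat-sensitive amyloid control to collapse. Otherwise B could reflect poor heating.
6. Apply the rule. Two monomer-only lanes mean none was detected under these conditions. If nothing migrates, investigate expression, clearing and transfer.

The two resistant patterns rest on qualitative evidence from one Sup35 ortholog, and their frequency is unknown. Because detergent survival does not establish structure, examine hits in cells for thioflavin T staining and survival for 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent.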